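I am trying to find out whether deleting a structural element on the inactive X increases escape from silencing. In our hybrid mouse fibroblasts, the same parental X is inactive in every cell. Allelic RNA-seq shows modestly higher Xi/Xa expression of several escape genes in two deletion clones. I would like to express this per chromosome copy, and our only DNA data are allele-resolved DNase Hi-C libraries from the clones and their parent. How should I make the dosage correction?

Take the dosage factor from interchromosomal (trans) pairs alone. Pairs within a chromosome can inflate apparent Xi abundance, so dividing by total Hi-C coverage could erase a real, modest rise in escape. Scaling to the parent is no safeguard, because the inflation can be greater in structurally edited clones.

1. In each library, keep deduplicated trans pairs with mapping quality of at least 30 at both ends, dropping those that join the two X homologs.
2. Assign each end by its own variants, and count by chromosome and parent.
3. Compute D = (Xi ends / Xa ends) / (autosomal ends from the Xi's parent / autosomal ends from the Xa's parent), omitting autosomes with clearly outlying ratios.
4. If D departs from 1 no more than equally normalized autosomes do, leave expression uncorrected. Otherwise, divide each gene's Xi/Xa expression ratio by D.

This approach rests on limited evidence, and its sensitivity to small subpopulations is untested. If the correction changes your conclusion, confirm D with allelic ratios from genomic DNA.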